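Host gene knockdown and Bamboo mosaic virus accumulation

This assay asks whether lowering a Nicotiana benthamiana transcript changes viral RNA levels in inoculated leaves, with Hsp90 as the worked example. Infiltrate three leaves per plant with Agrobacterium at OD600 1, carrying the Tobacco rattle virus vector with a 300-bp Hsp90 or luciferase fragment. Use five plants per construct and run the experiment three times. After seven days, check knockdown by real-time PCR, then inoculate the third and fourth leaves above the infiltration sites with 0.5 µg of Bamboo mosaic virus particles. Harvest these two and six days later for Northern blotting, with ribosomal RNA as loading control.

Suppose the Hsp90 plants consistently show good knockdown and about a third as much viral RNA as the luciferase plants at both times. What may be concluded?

Agrobacterium and Tobacco rattle virus can both provoke defences, and the silencing virus could compete with Bamboo mosaic virus. However, your luciferase plants receive the same bacteria and vector, and you challenge leaves above the infiltration sites. To produce a threefold difference, the Hsp90 construct would have to cause much stronger interference than the control. Lowering Hsp90 could alter vector levels, but it generally weakens defence signalling, so this is an unlikely main explanation.

A more relevant limit is that Hsp90 supports many proteins, and silencing it can stunt plants and distort leaves. Severely damaged tissue might support any virus poorly. Challenging at seven days limits this, and a deficit already present two days later argues against late decline as the sole cause. Record leaf condition and check that ribosomal RNA is intact.

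You may conclude that Hsp90 knockdown reduces Bamboo mosaic virus RNA accumulation in inoculated leaves to about a third, so Hsp90, including any close paralogues silenced with it, is needed for full accumulation. The assay does not distinguish replication from cell-to-cell movement or RNA stability, or a direct role from an indirect one. Protoplast infections and an unrelated challenge virus would help address those further questions.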